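The S9.6 antibody, used to detect DNA:RNA hybrids, also sticks to double-stranded RNA. Mutant bacteria can contain more of this RNA than normal cells do, so subtracting one shared background leaves false hybrid signal. In general, a contaminant that varies with the sample must be accounted for sample by sample.

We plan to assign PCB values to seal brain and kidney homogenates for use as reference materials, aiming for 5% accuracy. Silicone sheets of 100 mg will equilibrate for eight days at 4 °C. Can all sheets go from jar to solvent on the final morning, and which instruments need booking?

That schedule yields only a combined signal, which reads high if anything else contributes. PCB in silicone matches the hybrids, and PCB in absorbed lipid matches the stray RNA. Brain would be assigned values roughly 7% too high, and kidney roughly 15%.

Lipid uptake varies by organ, independently of fat content. Provisionally, expect 0.3% in brain and double in leaner kidney. No digestion is needed here, but weighing time is.

1. Book a microbalance for both ends of the exposure, and weigh each clean, dry sheet.
2. Allow time to wipe, rinse, dry and reweigh before extraction, including blanks and replicates.
3. Divide each concentration by 1 + Kf, where f is that sheet's fractional gain and K the compound's lipid/silicone partition coefficient.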